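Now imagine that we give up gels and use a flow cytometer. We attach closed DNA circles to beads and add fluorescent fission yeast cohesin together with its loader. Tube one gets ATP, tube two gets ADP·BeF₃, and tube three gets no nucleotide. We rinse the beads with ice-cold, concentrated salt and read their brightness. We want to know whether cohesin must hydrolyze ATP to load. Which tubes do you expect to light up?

The first two will both be bright, and it is tempting to conclude that loading needs no hydrolysis. But tube two holds a gripping intermediate. It surrounds the DNA, although that DNA is still outside the main SMC ring, and it stays on a circle through cold salt washes. The salt probably breaks its electrostatic grip while a protein enclosure remains shut. Your cytometer sees the same fluorescence from either state.

Could we cut the circles? That is unlikely to help, since both states leave linear DNA in high salt.

What separates them is an hour in high salt at 32°C. So read some beads from each tube straight away. Give another portion the full 60 minutes at that temperature, with 500 mM NaCl as a sensible first buffer, and leave a third in that buffer on ice for the same time. Then compare brightness. The warmed ATP beads stay bright, while the warmed ADP·BeF₃ beads fade. When you score stable loading, use the warmed beads, with the ATP tube beside them.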